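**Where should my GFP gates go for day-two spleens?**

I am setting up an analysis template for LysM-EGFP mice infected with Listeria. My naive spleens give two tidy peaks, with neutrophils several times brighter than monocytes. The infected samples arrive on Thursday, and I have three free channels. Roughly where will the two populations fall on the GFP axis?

**Best answer:** Expect them in roughly the same place. Once splenic infection is established, the histograms largely overlap, so your naive gates will mislabel cells and sliding the boundary will not rescue them.

Spend those channels on CD11b, Ly6G and Ly6C. Both populations are CD11b-positive. Take Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Run naive spleens alongside without changing the settings.

Now divide neutrophil median GFP by monocyte median GFP, mouse by mouse. The ratio should drop toward one. To quantify overlap, use matching bins, convert counts to fractions of each population, and sum the smaller fraction across bins. The exact timing and extent are poorly documented, so rely on your own numbers.

If the naive peaks separate and the antibodies still distinguish both subsets, a merged peak probably is not a gating mistake. Check each subset against its naive level to see which moved. Use GFP alone to name subsets only where this check passes, and otherwise label the green cells myelomonocytic.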